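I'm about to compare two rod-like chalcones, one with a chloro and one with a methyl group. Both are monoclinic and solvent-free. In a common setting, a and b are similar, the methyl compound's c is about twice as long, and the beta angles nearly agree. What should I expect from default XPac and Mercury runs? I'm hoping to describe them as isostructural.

Best answer: One of your patterns takes twice as far to repeat. That often means successive units differ, and a comparison that samples every second unit, or stays inside one, cannot see the alternation. With your doubled c, both programs could give glowing results even if half the methyl compound's molecules sit differently.

So you may well get a 3-D construct, which XPac can assemble from alternate molecules. You might also get 15 of 15, because Mercury's default cluster of rods can stay within a double layer and miss the stacking.

Look along c for molecules missing from the construct. Then overlay 30, allowing molecular differences, at 20% and 20°, making sure that the cluster enters the next double layer. Write "isostructural" only if both tests account for every molecule. Otherwise, report what is shared and what changes along c.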